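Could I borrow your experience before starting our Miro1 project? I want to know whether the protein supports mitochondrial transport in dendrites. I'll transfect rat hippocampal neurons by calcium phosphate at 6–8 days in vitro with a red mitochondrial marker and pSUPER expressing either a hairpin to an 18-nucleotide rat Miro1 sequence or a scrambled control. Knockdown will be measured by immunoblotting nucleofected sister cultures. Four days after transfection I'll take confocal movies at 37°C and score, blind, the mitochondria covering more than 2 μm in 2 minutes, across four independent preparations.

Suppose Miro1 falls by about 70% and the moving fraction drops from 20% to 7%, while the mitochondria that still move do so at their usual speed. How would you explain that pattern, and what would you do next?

The useful clue is that the number of moving mitochondria changes while their speed does not. Miro1 sits in the outer membrane and links mitochondria, through TRAK adaptors, to kinesin and dynein. Losing links should lower the chance that a mitochondrion starts a run. Once it is moving, its speed depends mainly on the motors and only weakly on how many are attached. Residual Miro1, along with Miro2, could readily support the remaining movers.

The main alternative I'd consider is an off-target effect, since a scrambled control doesn't share your hairpin's seed sequence. To explain your result, it would have to stop about two thirds of the movers while sparing the speed of the rest. That is possible, but less likely than an effect of depleting a known motor adaptor, especially if the dendrites and mitochondria look healthy.

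Your blot also comes from a different delivery method, so 70% is only an estimate of knockdown in the imaged cells. Untransfected cells dilute the loss on a blot, and neurons expressing your marker will usually have taken up both plasmids. Knockdown would have to largely fail in those neurons to change the interpretation, and there is little reason to expect that after four days.

I'd conclude that Miro1 supports dendritic transport, most likely by setting the probability that mitochondria engage their motors. Next I'd rescue with hairpin-resistant Miro1 at near-endogenous levels, expecting the moving fraction to return towards 20% with speed unchanged, and confirm the loss with a second hairpin. Imaging endosomes would check that the defect is selective for mitochondria, and your existing movies can give you run starts, pauses and direction. Then I'd test the mechanism by asking whether knockdown reduces TRAK and motor association with mitochondria.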